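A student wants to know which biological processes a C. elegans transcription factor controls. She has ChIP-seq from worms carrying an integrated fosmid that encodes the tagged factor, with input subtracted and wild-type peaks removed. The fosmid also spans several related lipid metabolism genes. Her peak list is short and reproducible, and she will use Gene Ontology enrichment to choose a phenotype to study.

1. Most people would first test all genes near peaks. Why could that mislead?

Extra fosmid copies probably amplify background that survives both controls, so the lipid genes could create a false enrichment.

2. What should precede gene assignment?

She should exclude the fosmid's entire source interval, however reproducible its peaks, because every replicate carries those copies.

3. Which peaks may return before she tests enrichment?

Only independently supported ones may return, such as distinct summits with a strong motif that was learned elsewhere in the genome and is rare locally. The others remain unresolved.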